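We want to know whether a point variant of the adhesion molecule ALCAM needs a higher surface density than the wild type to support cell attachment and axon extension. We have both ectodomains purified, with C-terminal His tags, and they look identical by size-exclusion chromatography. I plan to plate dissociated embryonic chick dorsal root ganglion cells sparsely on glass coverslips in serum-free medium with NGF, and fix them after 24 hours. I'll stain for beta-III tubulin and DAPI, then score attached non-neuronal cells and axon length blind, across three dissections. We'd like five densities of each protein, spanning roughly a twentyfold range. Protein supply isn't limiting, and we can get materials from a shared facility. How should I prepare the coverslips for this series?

Your comparison depends on knowing how much usable protein the cells meet. The usual coating, adsorbing dilutions onto polylysine or nitrocellulose, is good for asking whether a protein supports growth at all. For a density series, it assumes that both proteins stick equally, in proportion to concentration, and land in equally useful orientations.

A point mutation can change adsorption or unfolding on a surface without changing the size-exclusion profile, so a shifted response could simply reflect poorer coating. Polylysine also supports attachment by itself, which would obscure the threshold you want.

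The C-terminal His tags offer a better route, since capture there points the binding end outward, as on a cell. A nickel-chelating lipid bilayer would orient the proteins, but cells could gather them into clusters and would get little traction. I would want fixed anchors whose number is set by the surface, with a nonadhesive background. Gold nanodot arrays provide that, and because density falls with the square of spacing, 30 to 135 nm covers about twentyfold.

Cell-derived matrix worries me less, because serum-free medium and a PEG background give it little opportunity to accumulate. Sparse plating limits axons growing over other cells, and blind scoring across three dissections is reasonable. The remaining risks are unequal occupancy of the dots and loss of protein overnight, since nickel binding is reversible and medium components compete for it.

I would ask the facility for glass coverslips patterned by block copolymer micelle lithography, with roughly 5 nm gold dots spaced at about 30, 45, 65, 95 and 135 nm. Passivate the glass with PEG-silane, attach thiol-NTA to the gold, charge with nickel, load each protein at the same saturating concentration and rinse, adding no polylysine or laminin. Include nickel-charged coverslips without protein to confirm that cells fail to attach. Also measure bound ALCAM on sister coverslips before and after 24 hours in medium, using an antibody to an epitope away from the mutation. I am fairly confident this will give a fair comparison, though less sure that both thresholds will fall within your range.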